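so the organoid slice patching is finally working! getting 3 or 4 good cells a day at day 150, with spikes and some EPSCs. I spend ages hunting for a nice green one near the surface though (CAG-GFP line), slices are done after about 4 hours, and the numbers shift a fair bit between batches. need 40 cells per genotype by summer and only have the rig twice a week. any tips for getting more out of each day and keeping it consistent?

Three or four good cells a day at day 150 is a respectable yield, and your biggest gain will come from cutting the hunting. With two genotypes, 80 cells already takes only 10 to 14 weeks, so I'd budget 16 and make small changes.

1. Stop choosing by brightness. Reporters can be silenced as neurons differentiate, so picking the greenest cells may skip more mature, connected ones. If the whole organoid is CAG-GFP, green tells you little about identity, so pick smooth neuronal somata under DIC, about 30 to 60 µm deep. The bias is uncertain in organoids, so note brightness after choosing each cell, and compare spikes and EPSCs in bright versus dim or negative cells before pooling with your earlier recordings. If it's a mixed organoid, mark several green targets at the start, including dim ones, and report the results as describing GFP-positive cells. Sparse AAV-hSyn labeling in red, two to three weeks ahead, helps if you keep hitting glia.

2. Stagger the slicing. Cut a second organoid around midday, ideally with a colleague's help, to get another four-hour window. After about 30 minutes of recovery at 32 to 34°C, hold slices in carbogenated ACSF at room temperature.

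3. Protect your rig time. Pull pipettes beforehand (5 to 7 MΩ), keep filtered internal on ice, and change slices after 10 to 15 minutes without a target.

4. Run one short protocol. Passive properties, current steps and three to five minutes of EPSCs at −70 mV fit into about 15 minutes.

5. Pair genotypes within each batch. Differentiate them together and record both each day, blinded and in alternating order. Keep age within about a week, and fix the temperature, solutions and feeding schedule.

6. Set quality criteria now, such as access resistance below 25 MΩ with under 20% drift. Avoid strict resting potential cutoffs, which could exclude immature cells and hide a phenotype.

Some batch variation is normal, so spread the 40 cells over at least three or four differentiations, with several organoids each, and account for batch and organoid in a mixed model. Check your culture calendar this week, because anything started now needs five months. If you fall behind, ask for extra rig days when each batch reaches age, and favor another batch over more cells from one organoid.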